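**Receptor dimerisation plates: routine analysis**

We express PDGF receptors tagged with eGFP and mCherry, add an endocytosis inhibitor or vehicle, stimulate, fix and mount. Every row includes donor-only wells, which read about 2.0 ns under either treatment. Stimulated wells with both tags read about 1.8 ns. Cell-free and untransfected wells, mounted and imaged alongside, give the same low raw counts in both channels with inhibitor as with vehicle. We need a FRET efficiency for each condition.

An inhibitor can imitate FRET when its own fluorescence stays in the sample, as dynasore's can even after fixation and rinsing. Here the treated blanks show no added light, and the donor-only lifetime is unchanged. The standard calculation therefore applies, with no drug correction.

1. Mask the expressing cells and fit all wells with the same settings, so that differences between conditions do not come from the analysis.
2. Take τD from the donor-only wells in the same row, because baseline lifetimes can vary between rows.
3. Take τDA from that row's wells with both tags, and calculate E = 1 − τDA/τD. Transfer shortens the donor's decay, and 1.8 ns against 2.0 ns gives 10%.
4. Compare inhibitor with vehicle across replicate wells, since cells within one well share their handling.
5. Confirm that the inhibitor stopped this receptor from entering vesicles, because any conclusion about endocytosis depends on the block having worked.

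File the blank images with the results, as they document why no correction was needed at this dose and these settings.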